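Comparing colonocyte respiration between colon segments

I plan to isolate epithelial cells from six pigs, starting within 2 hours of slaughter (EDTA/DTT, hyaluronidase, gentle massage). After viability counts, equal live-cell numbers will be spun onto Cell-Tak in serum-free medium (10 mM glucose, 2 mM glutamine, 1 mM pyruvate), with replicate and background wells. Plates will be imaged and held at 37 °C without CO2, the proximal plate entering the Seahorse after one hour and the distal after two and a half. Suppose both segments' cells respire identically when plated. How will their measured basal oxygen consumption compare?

Let's follow the respiring cells from pig to number. We start with tissue that has lost its blood supply, then strip the epithelium from its basement membrane. Both segments share those insults, but detachment starts a clock, because mature colonocytes readily enter apoptosis within hours of losing their anchorage. Cell-Tak holds them in place without restoring the matrix signals that keep them alive.

Next we count live cells, fixing our denominator, and then we wait. At 37 °C, some cells lose mitochondrial function, some become leaky and some lift away. The distal plate gets 90 extra minutes of this, two and a half times the proximal wait. Could that be negligible? For an established cell line it usually would be, but here it falls within the period when we expect deterioration. My rough guess is a loss of tens of percent, enough to pass for a segment difference.

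Could fuel run out instead? That is unlikely at these concentrations, and the absence of butyrate applies to both plates.

Finally, we divide oxygen consumption by cells plated or imaged. Dying cells that remain stuck still count, and background wells cannot correct for them.

So we should expect the distal cells to show lower basal oxygen consumption, even though they started out identical. We should put both segments on the same plate, or stagger preparation so that the times from isolation and plating match, alternating the order between pigs. Running one suspension after both waits, with viability staining at assay time, would measure the size of the artefact.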